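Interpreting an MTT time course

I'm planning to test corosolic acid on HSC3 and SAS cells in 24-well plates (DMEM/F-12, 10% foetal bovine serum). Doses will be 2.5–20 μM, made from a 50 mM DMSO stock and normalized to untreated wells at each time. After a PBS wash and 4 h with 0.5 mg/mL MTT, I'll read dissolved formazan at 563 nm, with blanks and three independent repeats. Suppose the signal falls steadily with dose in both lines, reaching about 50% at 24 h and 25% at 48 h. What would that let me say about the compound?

Because you're normalizing to untreated wells, the first thing to consider is whether DMSO could cause the decline. Your top dose is a 2,500-fold dilution of the stock, giving 0.04% DMSO. Growth effects generally need something nearer 0.5 to 1%, so the solvent is not a credible cause of a 50 to 75% loss. A matched vehicle well is tidy, but shouldn't change your reading.

The other consideration is that MTT reflects both cell number and reducing activity per cell. Your wash makes direct interference with the dye unlikely, but a fall relative to growing controls needn't mean killing. If controls double roughly daily, complete arrest alone would give 50% at 24 h and 25% at 48 h. Cell death or reduced metabolism could contribute to the same numbers.

You could say that corosolic acid reduces viability, as measured by MTT, in both lines in a dose- and time-dependent manner. If those percentages are for 20 μM, the half-inhibitory concentration is about 20 μM at 24 h and lower at 48 h, in 10% serum. To say whether it arrests or kills the cells, add a time-zero reading and cell counts with a death marker.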